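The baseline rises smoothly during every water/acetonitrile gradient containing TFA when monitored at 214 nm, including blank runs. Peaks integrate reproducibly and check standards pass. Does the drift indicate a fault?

No, that's normal for a TFA gradient at 214 nm. TFA absorbs at this wavelength, and its absorbance changes as the acetonitrile content rises, so the baseline climbs whether or not you inject anything. With reproducible integration and passing check standards, you can carry on.

If you'd like a flatter trace for small peaks or a figure, put slightly less TFA in the acetonitrile, typically 0.085% against 0.1% in the water. Retention may shift a little, so recheck your standards, and leave a validated method as it is. Subtracting a blank gradient also works without changing the separation.

Save a typical blank for comparison. The drift is only worth investigating if it becomes much larger, turns noisy or develops distinct peaks, in which case start with fresh mobile phases and fresh TFA.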